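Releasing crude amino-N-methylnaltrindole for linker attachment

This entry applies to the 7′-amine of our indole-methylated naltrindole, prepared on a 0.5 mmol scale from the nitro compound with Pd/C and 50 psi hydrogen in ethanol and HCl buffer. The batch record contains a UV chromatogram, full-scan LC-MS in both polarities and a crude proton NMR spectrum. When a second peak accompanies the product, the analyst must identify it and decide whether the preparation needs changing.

The HCl in this preparation is a chlorine source. It is tempting to blame any extra peak on over-reduction, especially as Pd/C and hydrogen often remove aryl chlorine, but these conditions can also give a monochlorinated amine.

1. Add 33.96 to the target's [M+H]⁺ and extract that ion first. The target is 444.23, so replacing hydrogen with chlorine gives 478.19. Use the positive-ion data, because a chloride adduct of the ordinary product gives 478/480 in negative mode.

2. Look for 480.19 coeluting with 478.19 at about one-third its intensity. This pattern indicates one chlorine. The pair should normally elute apart from the target.

3. Check for nitro precursor at 474.20, hydroxylamine at 460.22 and over-reduced amine at 446.24, since these need different remedies.

4. Estimate the impurity level from the UV trace. Evidence for the chlorination is sparse and qualitative, so there is no typical level to assume.

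5. If the position matters, isolate the byproduct for proton NMR. The likely site, still unproven, is C-1 or C-2 of the phenol ring. Either should leave a one-proton singlet in place of the two protons near 6.6–6.7 ppm. Integrate it, because the parent's protons can also overlap as a singlet.

6. Remove chlorinated material before releasing the batch, because its amine can also react with the linker.

7. If chlorination is found, replace HCl with acetic acid and start from the free base. This is the key correction, since it removes the chlorine source.

8. Alternatively, use Raney nickel for a faster reduction. Dissolve the free base in ethanol (about 20 mL per mmol), add wet catalyst in portions, and add about eight equivalents of hydrazine dropwise. Stir vigorously under nitrogen at room temperature for about an hour, allowing gas to escape. Filter through Celite and wash with ethanol, methanol and hot methanol. Keep the cake wet, because it is pyrophoric.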